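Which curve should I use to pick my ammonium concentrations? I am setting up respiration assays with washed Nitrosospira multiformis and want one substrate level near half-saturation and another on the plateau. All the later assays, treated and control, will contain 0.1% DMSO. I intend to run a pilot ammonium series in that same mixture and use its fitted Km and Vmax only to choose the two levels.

The deciding detail is that your pilot and all your later assays share one DMSO concentration. That makes your proposed curve the right one, because it describes the conditions the cells will actually experience.

Trouble arises when such a curve is presented as the organism's uninhibited kinetics. With washed cells of this species, 0.1% DMSO depresses apparent Km and Vmax by something like a third, even though the fit looks good. Labs do not all see the same result, so for that purpose you would check each parameter using complete curves with and without solvent.

You are making no such claim. Whatever DMSO does in your hands is already included in the pilot, while a solvent-free Km could place your lower level away from the half-saturation point you want.

Run the pilot to saturation at the pH and temperature you will use later, and record the fit as obtained in DMSO. Set your lower level at that Km, choose the upper one from the observed plateau, and proceed without any correction.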